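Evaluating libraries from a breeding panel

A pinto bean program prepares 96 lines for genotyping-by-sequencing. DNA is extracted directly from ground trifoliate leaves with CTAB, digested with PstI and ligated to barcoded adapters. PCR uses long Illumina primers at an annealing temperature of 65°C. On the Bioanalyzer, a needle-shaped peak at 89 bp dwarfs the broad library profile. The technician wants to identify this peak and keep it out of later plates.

The telling detail is that whole leaves went straight into CTAB, so multicopy mitochondrial genomes entered the reaction. In common bean PstI libraries, these are the probable source of a dominant product near 90 bp. Calling it primer dimer overlooks the fact that partially annealed primers can copy plant DNA that carries no adapters. Amplified adapter dimer would run nearer 125 to 130 bp.

Prevention rests chiefly on the first two steps below.

1. Remove the template. Mix frozen young leaf powder with 100 mM Tris-HCl, pH 8, containing 50 mM NaCl, 1% beta-mercaptoethanol and 0.5% Triton X-100, which lyses organelles. Sediment the nuclei (200 g, 10 minutes) and purify DNA from them.

2. Discourage weak priming. Using primers that can anneal at 72°C, program 95°C for 2 minutes, roughly 24 two-step cycles (95°C and 72°C, 20 seconds apiece) and 72°C for 5 minutes.

3. Inspect the profile, and only afterward gel-purify the 200 to 500 bp fraction.

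The product's structure is unknown, but its source is testable. Carry water and total, nuclear, chloroplast, mitochondrial and lambda DNA through the original protocol. Only total and mitochondrial DNA should produce it.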